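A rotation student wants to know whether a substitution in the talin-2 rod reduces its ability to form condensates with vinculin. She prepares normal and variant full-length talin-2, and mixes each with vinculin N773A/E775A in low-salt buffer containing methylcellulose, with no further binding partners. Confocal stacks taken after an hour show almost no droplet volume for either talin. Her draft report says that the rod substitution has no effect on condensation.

**Question 1. Do the stacks support her conclusion?**

No. Her reference sample does not condense, so she could not detect a reduction. Vinculin has two head–tail contacts, and N773A/E775A weakens only one. It remains too closed to condense autoinhibited talin-2 without another activator.

**Question 2. Which reagent would make the comparison informative?**

She needs full-length vinculin combining N773A/E775A with K944Q/R945Q/K1061Q, which disrupts both contacts. The talin-binding D1 fragment would leave both samples blank again, probably because it does not link talin dimers.

**Question 3. How should she then assess the variant?**

She should first confirm that normal talin-2 forms droplets with the fivefold mutant, and that adding A50I to this vinculin abolishes them. She can then titrate each talin with equimolar vinculin, initially from 1 to 6 µM, matching final salt and methylcellulose. After one hour at room temperature, she should compare total droplet volumes across independent mixtures. Consistently lower volume, or a higher concentration needed for droplets, would indicate impaired condensation in this buffer, though not necessarily in cells.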